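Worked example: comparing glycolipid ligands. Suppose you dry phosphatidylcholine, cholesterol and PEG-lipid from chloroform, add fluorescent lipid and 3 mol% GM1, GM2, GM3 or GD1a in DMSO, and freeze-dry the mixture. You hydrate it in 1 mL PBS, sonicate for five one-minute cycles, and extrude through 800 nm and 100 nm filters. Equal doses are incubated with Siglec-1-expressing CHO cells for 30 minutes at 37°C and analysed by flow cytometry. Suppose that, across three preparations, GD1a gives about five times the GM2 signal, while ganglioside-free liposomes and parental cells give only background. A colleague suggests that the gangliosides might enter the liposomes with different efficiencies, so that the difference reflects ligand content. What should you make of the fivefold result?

For loading to explain the gap, the GM2 liposomes would have to lose a substantial share of their ganglioside while the GD1a liposomes kept theirs. Both have two long ceramide chains and were mixed with the other lipids before hydration, and 3 mol% is well within what a phosphatidylcholine bilayer accommodates. Both should incorporate almost completely. Any small loss would more likely affect the more polar GD1a, narrowing the gap. The ranking also fits the structures, since GD1a offers an exposed terminal α2,3-linked sialic acid, whereas GM2 has only a hindered internal one. The result stands: GD1a is the better Siglec-1 ligand in these liposomes, giving about fivefold more cell-associated signal.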